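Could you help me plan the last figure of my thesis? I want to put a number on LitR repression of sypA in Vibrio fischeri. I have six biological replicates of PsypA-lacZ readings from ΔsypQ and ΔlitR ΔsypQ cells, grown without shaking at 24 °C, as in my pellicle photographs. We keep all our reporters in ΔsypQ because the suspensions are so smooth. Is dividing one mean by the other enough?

A regulator's measured effect can depend on whether the cells can make their polysaccharide, even when both strains carry the same deletion. Losing sypQ can make almost no repression look about twofold. Put your reporter into wild type and ΔlitR with syp intact, and grow all four strains as for your photographs. Disperse each whole culture before reading OD600 and activity. Quote the intact pair's ratio with its confidence interval. Use the ΔsypQ pair to test for genetic interaction by two-way ANOVA on log activity, which also checks this thinly documented effect in your hands.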